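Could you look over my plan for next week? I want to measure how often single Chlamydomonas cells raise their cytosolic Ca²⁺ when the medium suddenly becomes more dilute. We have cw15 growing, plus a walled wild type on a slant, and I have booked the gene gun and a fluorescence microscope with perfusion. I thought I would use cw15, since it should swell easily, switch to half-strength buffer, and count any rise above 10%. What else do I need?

Start growing the walled wild type. Wall-deficient cells such as cw15 can stay silent under a hypo-osmotic shock that makes half or more of walled cells spike. The wall seems to do little to limit water entry, and contractile vacuoles regulate volume. Evidence for the strain difference is limited and its cause is unproven, so run cw15 alongside if you want to check it.

You also need a stronger shock and a lower cutoff. Half-strength buffer is too mild, and spikes with the dyes below are only around 6% high.

1. Load dextran-conjugated Oregon Green BAPTA and Texas Red with the gene gun. Wait two hours and choose motile cells.
2. Perfuse attached cells at 3 ml/min with 5 mM HEPES, pH 7.4, 1 mM KCl and about 300 µM free Ca²⁺. Avoid high Ca²⁺, because 10 mM provokes spontaneous spikes.
3. While recording at 3-5 frames per second, switch rapidly to deionized water containing 50 µM CaCl₂.
4. Calculate the green/red ratio, R, for each cell body. Treat flagella separately, since they spike independently.
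5. Smooth R with a Savitzky-Golay filter (window 5, order 2), and fit its baseline, R₀, by asymmetric least squares.
6. Count events with R/R₀ above 1.03 for at least two consecutive frames. Apply the same rule to unstimulated traces to measure false positives.
7. Repeat with 10 µM ruthenium red, or with external Ca²⁺ removed by EGTA. Either should eliminate nearly all spikes.

Expect responders to start after roughly 15 seconds and give about four two-second spikes within the first minute. If cw15 stays flat, give it 120 mM NaCl to test the dye. Wall-deficient cells can respond to salt much more readily than walled ones, so a spike there is quite compatible with silence in water.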